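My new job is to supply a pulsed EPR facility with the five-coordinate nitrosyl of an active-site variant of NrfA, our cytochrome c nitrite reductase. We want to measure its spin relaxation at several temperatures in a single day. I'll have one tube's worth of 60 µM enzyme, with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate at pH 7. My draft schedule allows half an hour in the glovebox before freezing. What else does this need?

The step I mustn't skip comes after that half hour: add the NO donor DEANO to 1.8 mM, which is 30 equivalents, and leave the sample anaerobic for 60 more minutes. With reductant this scarce, that takes one NrfA variant, and possibly others, to about full occupancy, with twice or three times the signal. Mine is the same kind of variant, so I'll treat it the same way.

My draft would probably give a visible echo. But making up a two- to threefold shortfall takes four to nine times as many scans, at every temperature.

Could I just use more reductant? A large excess of hexaammineruthenium(II) fully converts dilute variant within two hours, but oxidized ruthenium has an EPR signal that overlaps the enzyme's. Reduced methyl viologen risks making ammonium. I'll stay with the dye.

Before shipping, I'll estimate occupancy from a nonsaturated 100 K double integral, using 100 and 200 µM Cu-EDTA. I'm ordering DEANO and extending the glovebox booking to two hours.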